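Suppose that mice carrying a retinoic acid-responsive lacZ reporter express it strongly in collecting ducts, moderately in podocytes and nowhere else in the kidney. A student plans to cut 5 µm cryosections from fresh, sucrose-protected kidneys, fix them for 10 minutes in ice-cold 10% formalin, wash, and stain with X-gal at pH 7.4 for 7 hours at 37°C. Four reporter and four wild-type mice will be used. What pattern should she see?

X-gal forms an insoluble blue precipitate where β-galactosidase is active, so the staining should follow the reporter, with collecting ducts darkest and podocytes lighter.

Could the formalin destroy enough enzyme to make expressing cells look negative? Aldehydes do inactivate β-galactosidase, and the podocytes would be lost first because they start with less. However, serious loss comes with prolonged or warm fixation, typically over hours. Ten minutes in ice-cold formalin, which is about 4% formaldehyde, is a mild treatment that ordinarily leaves ample activity, even in thin sections. The fixative is then washed out, and seven hours at 37°C gives the enzyme plenty of time to build up product. Any modest loss would be shared by both structures, and would not be expected to erase a moderate signal or reverse their order. Staining at pH 7.4 also favours the bacterial enzyme over the kidney's own acidic lysosomal one.

The expected pattern therefore holds. In all four reporter mice she should see strong blue collecting ducts, running through the cortex and converging in the medulla and papilla, with weaker blue staining in podocytes around the outside of the glomerular capillary loops. The other tubules, vessels and interstitium should be essentially unstained, as should the sections from the four wild-type mice.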